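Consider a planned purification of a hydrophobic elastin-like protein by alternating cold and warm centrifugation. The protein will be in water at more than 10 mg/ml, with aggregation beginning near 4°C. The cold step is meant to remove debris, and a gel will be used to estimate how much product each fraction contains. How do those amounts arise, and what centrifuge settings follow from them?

Start with the mass balance. If P and S are the product band intensities in volume-matched pellet and supernatant lanes, within the stain's linear range, the fraction lost is L = P/(P + S).

An all-or-nothing solubility threshold would put L near zero or one. The actual transition spans a range, so most of the protein can remain in the supernatant while some pellets.

Next, consider time. A longer run collects more of any particles still settling, and warming near the transition makes additional particles. Either could raise L, and their contributions are unresolved. A short, cold run limits both, so the choice does not depend on knowing the cause.

For His-tagged ELP[V2Y-45], L does rise with time. It can reach about a third at 30 minutes, and a 2-minute spin halves it. Other constructs and centrifuges need their own values, and this argument says nothing about purity.

Therefore, begin with 2 minutes at 4°C and 17,000 g in a pre-chilled rotor, retaining the pellet for the gel. Compare L, contaminants and final sample temperature with an aliquot spun for your usual time. Correct any warming, and select the shortest run with acceptable purity.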